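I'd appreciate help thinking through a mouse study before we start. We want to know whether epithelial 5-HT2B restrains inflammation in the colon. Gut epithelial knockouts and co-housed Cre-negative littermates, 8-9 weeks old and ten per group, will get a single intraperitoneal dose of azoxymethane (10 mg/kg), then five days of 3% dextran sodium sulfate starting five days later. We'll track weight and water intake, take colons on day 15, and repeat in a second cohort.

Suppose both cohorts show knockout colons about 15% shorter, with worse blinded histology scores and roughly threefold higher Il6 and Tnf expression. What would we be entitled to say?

Let's draw the timeline first. We give azoxymethane on day 0 and DSS from days 5 to 10, then collect after five days of recovery. At that point we are measuring colitis and early repair, well before tumour burden matters. Shorter colons, worse histology and higher cytokines all point the same way, and co-housed littermates make background or microbiota differences unlikely explanations.

Could the knockouts simply drink more DSS? A shared bottle gives us intake per cage, so it can't compare genotypes. However, we would probably need a substantial, consistent drinking difference in both cohorts to produce this pattern, and we have little reason to expect one from an epithelial deletion. It is an unlikely explanation, though we shouldn't claim that individual intake was matched.

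Next we can ask where the receptor acts. DSS injures the epithelium, and inflammation follows as bacteria cross it. A weaker barrier, greater sensitivity to azoxymethane or slower repair could each raise Il6 and Tnf threefold without the receptor directly controlling either gene. Those alternatives are quite plausible, but they are routes by which the receptor could limit inflammation, so they restrict our mechanistic claim while leaving the main finding intact.

We would be entitled to say that loss of epithelial 5-HT2B reproducibly worsens colitis after azoxymethane and DSS, supporting a protective role for the receptor in restraining colonic inflammation in this model. We would leave open whether it acts through barrier protection, repair or inflammatory signalling, and make no claim yet about spontaneous colitis or tumours.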